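Proliferation assays on purified rat beta cells are meant to identify compounds that multiply these insulin producers. For unknown reasons, six days in serum-free culture can leave the cells alive but unresponsive to glucocorticoids that would have worked earlier. A flawless assay can thus report on how its material was kept, which is why our facility asks about the days before sampling.

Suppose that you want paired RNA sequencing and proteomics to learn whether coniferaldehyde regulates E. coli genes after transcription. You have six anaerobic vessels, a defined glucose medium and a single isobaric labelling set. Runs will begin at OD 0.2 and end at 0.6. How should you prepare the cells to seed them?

Your seed culture is the holding period, and will make up one third of what you submit. Unlike the beta cells' lost response, the concern here is something retained: stable protein, which outlasts mRNA. Left overnight, untreated fermenting cells accumulate acetaldehyde and can induce the treatment's own targets, even beyond the levels in treated cells that have cleared their aldehyde.

Higher mRNA with unchanged protein could then look like regulation when the control has merely inherited the protein. This explanation rests on circumstantial evidence, but you cannot exclude it by matching overnight media or by noting that classic stationary-phase genes are absent. We recommend growing each seed in its test medium for about eight doublings, diluting before growth slows. Send us a pellet from each inoculum along with the harvests, and record starting and final densities so that we can calculate the inherited fraction.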